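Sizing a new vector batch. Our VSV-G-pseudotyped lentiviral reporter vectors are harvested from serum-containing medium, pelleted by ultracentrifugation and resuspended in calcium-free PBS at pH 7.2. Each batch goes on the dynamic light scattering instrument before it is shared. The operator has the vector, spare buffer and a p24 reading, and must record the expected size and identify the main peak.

1. Expect a main peak near 400-500 nm. Single virions measure roughly 100-150 nm, but purification removes serum proteins that keep them from sticking together.
2. Measure without filtering the vector, because filters remove clusters.
3. Titrate serum up to 10% into several vector dilutions, keeping pH below 7.4. More serum per virion should shrink the large peak.
4. Run serum blanks and check that the treated sample's signal survives 0.2 µm filtration, because serum scattering can mimic dispersal.
5. Verify each formulation this way, since these sizes rest on limited evidence.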